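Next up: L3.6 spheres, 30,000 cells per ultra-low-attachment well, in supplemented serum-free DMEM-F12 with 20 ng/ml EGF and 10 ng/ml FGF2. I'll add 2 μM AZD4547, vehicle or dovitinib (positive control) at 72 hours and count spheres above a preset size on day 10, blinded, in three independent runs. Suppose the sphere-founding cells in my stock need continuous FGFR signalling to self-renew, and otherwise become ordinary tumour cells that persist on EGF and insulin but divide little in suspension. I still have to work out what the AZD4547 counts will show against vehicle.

Your two arms are identical for the first 72 hours, so the question is how far a sphere gets before the drug arrives. At roughly one division a day, a founder will have made about four to eight cells, a cluster around 30 to 40 μm across. Vehicle clusters then have another week to reach perhaps 100 μm or more. At 2 μM, AZD4547 should block FGFR signalling despite the added FGF2, so on your premise treated clusters will persist but largely stall. EGF and insulin keep them alive without restoring growth.

Aggregation could blur this, since 30,000 cells in a well will form some clumps. Both arms start with the same clumps, but they don't cancel in a ratio, because any already above the cutoff add a floor to both counts. To erase the difference, most objects that qualify on day 10 would have to qualify by day 3. With a usual cutoff of around 75 to 100 μm in a six-well format, partial dilution of the effect is likelier. A picture at dosing would show you that floor.

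Killing could also lower the count, as 2 μM is well above the concentration needed to inhibit FGFR, and dovitinib hits too many kinases to settle that. However, you have stipulated that cells survive losing the signal, so this would require substantial off-target death, which nothing here suggests. It would also push the count in the same direction. Viability staining and drug-free replating would help if you later want to attribute the drop specifically to self-renewal.

Expect clearly fewer spheres above your preset size with AZD4547 than with vehicle, with small, living clusters left behind and dovitinib moving the same way. The count probably won't reach zero, because the largest early spheres and aggregates will remain.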